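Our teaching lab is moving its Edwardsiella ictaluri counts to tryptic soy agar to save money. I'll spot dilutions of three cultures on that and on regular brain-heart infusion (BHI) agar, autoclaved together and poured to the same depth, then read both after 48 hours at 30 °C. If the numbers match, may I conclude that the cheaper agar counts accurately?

Your two media share a preparation step, and both require cells to grow singly. If preparation leaves behind something that only massed cells can break down, both will undercount, and their agreement will hide it.

On BHI, E. ictaluri can produce patches in place of colonies, probably owing to peroxide from autoclaving or light. I can only suspect the same of tryptic soy agar, but matching numbers could mean that both are too low.

Make your benchmark BHI with 100 U/mL bovine liver catalase, on which isolated colonies return. Add the enzyme fresh and filter-sterilized, at 45–50 °C. Beside it, run tryptic soy agar with and without catalase. Accept the plain version only if its colonies are well separated and equally numerous. Otherwise supplement every counting plate, and hold any selective agar to the same benchmark.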